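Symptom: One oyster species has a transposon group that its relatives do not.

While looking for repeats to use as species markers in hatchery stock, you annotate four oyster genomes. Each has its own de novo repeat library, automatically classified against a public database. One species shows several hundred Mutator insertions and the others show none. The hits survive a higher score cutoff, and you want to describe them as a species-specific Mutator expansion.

Possible cause: A consensus may have inherited a wrong name from the database. High scores show only that the copies resemble that consensus. Horizontal transfer can also produce this distribution. The known labelling problems with Mutator supply no error rate for oysters, so examine your own families.

Remedy: Pull out the consensuses responsible and compare their six-frame translations with independently trusted transposases, covering diverse Mutator clades, hAT and P. Most importantly, profile-align them to curated DDE catalytic domains, requiring the three catalytic residues and neighbouring conserved blocks to fall into place. Assess borderline, alignable cases with a maximum-likelihood tree. Make sure that divergent, known Mutator elements held out of the references pass too.

Next, query all four assemblies by tBLASTn with a transposase from each clade, and vet those matches equally. A family lacking the domain qualifies only through termini and target site duplications shared with a validated family.

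Reporting: Tally qualifying families alone. Where there are none, record "none confirmed", note the raw hits separately, and claim neither a Mutator expansion nor proven absence.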